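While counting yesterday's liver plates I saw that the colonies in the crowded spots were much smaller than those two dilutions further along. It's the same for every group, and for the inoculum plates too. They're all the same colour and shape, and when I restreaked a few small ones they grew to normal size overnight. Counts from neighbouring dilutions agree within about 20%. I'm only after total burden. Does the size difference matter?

No, it doesn't matter for total burden. Colonies in crowded spots compete for nutrients and stay small, but each still counts as one colony-forming unit. Seeing the same pattern in the inoculum, with normal growth on restreaking, fits simple crowding and argues against stable small-colony variants. Agreement within 20% between dilutions is ordinary counting variation and suggests you aren't losing many to merging.

Keep yesterday's counts. Use the least diluted spots in which the colonies are clearly separate, usually about 3 to 30 per 10 µL spot, and count small and large alike. Average your replicate spots, correct for dilution, volume plated and homogenate volume, and report log CFU per gram or per liver, using the same rule for every group.

There's no need to change the protocol. If the dense spots are awkward to read, photograph the plate and count from the enlarged image.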